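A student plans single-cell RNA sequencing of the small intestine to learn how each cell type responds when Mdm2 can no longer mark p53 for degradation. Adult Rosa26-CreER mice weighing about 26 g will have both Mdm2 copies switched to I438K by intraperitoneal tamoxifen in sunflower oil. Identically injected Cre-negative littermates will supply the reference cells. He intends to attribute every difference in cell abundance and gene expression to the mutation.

**1. What would the mutant samples actually represent?**

They would represent a gut injured by the mutation combined with the induction procedure. In this line, intraperitoneal dosing brings diarrhea, intestinal damage and weight loss to humane endpoints. Equal doses given subcutaneously leave gut histology and weight essentially normal, although the allele switches efficiently and p53 builds up. He would mistake the profile of damaged tissue for an inevitable result of the mutation.

**2. Why doesn't the injected reference group correct for this?**

Comparing against it removes effects that the injections have on any mouse. This injury also requires the induced mutation, so it is absent from the reference and gets counted entirely as a genotype difference. Sequencing more cells would not help.

**3. How should he prepare the animals?**

He should inject both groups subcutaneously. For mice above 20 g, as his are, the schedule is 3 mg of tamoxifen on the first day and 2 mg on each of the next three. He should then confirm Mdm2 recombination in an adjacent piece of intestine and make his libraries from those animals.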